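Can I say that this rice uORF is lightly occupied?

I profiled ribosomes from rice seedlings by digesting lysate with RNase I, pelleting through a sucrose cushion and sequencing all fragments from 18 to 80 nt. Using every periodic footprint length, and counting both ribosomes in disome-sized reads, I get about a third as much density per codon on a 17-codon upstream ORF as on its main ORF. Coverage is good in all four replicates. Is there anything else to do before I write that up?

Go ahead and report that the uORF has about one-third the occupancy of the main ORF.

I would hesitate if the library had come from a 27–36 nt band. That excludes footprints of about 21–25 nt from ribosomes with unfilled A-sites, which can cluster near start codons, and it also excludes ribosome pairs queued at uORF stops. A short uORF may then look emptier than it is. You sequenced 18–80 nt and counted all those classes, so they are already in your number. Scaling it upward would count them twice.

Finish in the normal way. Divide uORF density by main-ORF density within each replicate, give the average and spread, and state the fragment range and P-site offsets. Look over the usual read-length histogram and include it, since labs get mixed results on short footprints and yours may be plentiful or scarce. Neither outcome calls for an adjustment.

Keep the claim to occupancy. Whether this uORF represses the downstream protein is a separate question, which you could test by mutating its start codon in a reporter.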